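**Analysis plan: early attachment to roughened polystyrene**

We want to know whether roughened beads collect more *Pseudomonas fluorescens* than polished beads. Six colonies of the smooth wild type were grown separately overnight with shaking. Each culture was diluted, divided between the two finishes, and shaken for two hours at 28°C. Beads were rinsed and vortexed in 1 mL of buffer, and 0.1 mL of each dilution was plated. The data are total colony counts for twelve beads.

Convert each total directly to colony-forming units (CFU) per bead, using colonies × dilution factor × recovery volume / plated volume. With these volumes, that is colonies × dilution factor × 10. Use plates carrying about 30 to 300 colonies.

Totals can mislead when the starting strain is a wrinkly matrix overproducer, such as a *wspF* mutant. Smooth derivatives that shed the expense of matrix can become a sizable minority within an overnight culture and a day on beads, so both inoculum and harvest then need scoring by colony type. These cultures, however, were founded by the smooth wild type. There is no costly overproduction for a suppressor to relieve, and the ordinary total answers the question.

For each culture, subtract log10 CFU on the polished bead from log10 CFU on the roughened bead. Plot the six differences, run a paired t-test, and back-transform the mean difference and its 95% confidence interval. Report the result as the fold change in recoverable CFU per bead after two hours.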